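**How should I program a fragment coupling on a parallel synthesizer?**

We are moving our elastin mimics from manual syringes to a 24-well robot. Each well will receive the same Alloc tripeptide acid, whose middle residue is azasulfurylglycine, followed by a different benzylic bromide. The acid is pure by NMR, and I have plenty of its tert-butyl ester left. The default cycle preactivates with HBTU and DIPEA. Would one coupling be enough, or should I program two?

**Best answer:** Change the building block first. On any instrument, activating this acid can transfer mainly its first residue, probably through deprotonation of the sulfonyl-bound hydrazide nitrogen. A second cycle cannot repair those shortened chains.

Mask that nitrogen by treating your ester with Fmoc-OSu and sodium carbonate, purify, and remove the tert-butyl group with TFA. Program 18 hours with acid, DIC and HOBt (1.25 equivalents each), followed by capping, piperidine and alkylation, in that order. Alloc stays on throughout. Precedent is narrow, so verify one well by cleavage and LC-MS before running the rest.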